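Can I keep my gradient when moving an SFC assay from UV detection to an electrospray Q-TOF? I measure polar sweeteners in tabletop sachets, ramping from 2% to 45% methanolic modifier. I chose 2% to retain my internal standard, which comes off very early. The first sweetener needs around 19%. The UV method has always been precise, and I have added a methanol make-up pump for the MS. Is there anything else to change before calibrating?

Try starting at about 15%. Your UV detector never depended on a spray, but the Q-TOF does, and electrospray can pulse when the eluent is mostly CO2. A make-up pump does not guarantee otherwise. Your standard could arrive exactly on time with a different area in each injection, spoiling every ratio in the calibration.

First scout to 50% and make sure that your 19% accounts for gradient delay. Set the start a few points under the corrected value. Then run about six injections of spiked sachet extract with that start, and six with the old one. Compare relative standard deviations for the standard alone, the sweeteners alone and the ratios. Leave the UV cell connected, because an early peak that is steady by UV but erratic by MS points to the spray. This check matters, since evidence for the fix is thin and your interface may be unaffected.

Finally, check that the first sweeteners still separate. If the standard slips into the solvent front, or dividing by it adds scatter, choose one that elutes among the sweeteners.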